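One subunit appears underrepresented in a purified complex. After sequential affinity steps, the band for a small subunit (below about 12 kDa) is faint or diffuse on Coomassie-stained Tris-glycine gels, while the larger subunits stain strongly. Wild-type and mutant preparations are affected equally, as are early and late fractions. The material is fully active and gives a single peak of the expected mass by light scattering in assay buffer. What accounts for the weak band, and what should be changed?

The weak band is most likely an artifact of the gel and stain. Full activity and a single species of the expected mass argue for an intact complex, although light scattering alone could miss the absence of something this small.

Three effects probably contribute:

1. Tris-glycine gels resolve small proteins poorly. Below about 15 kDa they run close to the SDS front and smear. Switch to a 16% Tris-Tricine gel, or a 12% Bis-Tris gel in MES buffer, with a low-range ladder, and stop before the dye runs off.

2. Coomassie staining roughly follows mass. A 10 kDa subunit gives only a fifth of the signal of an equimolar 50 kDa partner, and less if it has few basic residues. Load enough for 0.5 to 1 µg of the small subunit, and divide band intensities by molecular weight before comparing them.

3. Small proteins wash out during staining and destaining. Fix immediately in 40% methanol and 10% acetic acid for 30 minutes, use colloidal Coomassie G-250, and keep washes short. If the band still fades, fix with 5% glutaraldehyde, unless you want it for mass spectrometry.

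The quickest check is one promptly fixed Tricine gel with your existing material at one, three and five times the usual load. A sharp band of roughly the expected mass-corrected intensity settles the matter, and the purification can stay as it is.

If it remains faint, try SYPRO Ruby or confirm its presence by intact-protein LC-MS. Should you need an exact copy number, use native mass spectrometry, or run known amounts of the purified small subunit alongside as a standard.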